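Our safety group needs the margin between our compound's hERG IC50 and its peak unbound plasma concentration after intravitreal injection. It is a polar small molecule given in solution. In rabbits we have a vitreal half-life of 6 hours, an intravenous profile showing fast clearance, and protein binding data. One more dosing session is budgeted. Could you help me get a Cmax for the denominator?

Most people would feed vitreal loss straight into plasma and read off the maximum. That could overstate Cmax about twofold and halve your apparent margin. Drug may cross a second stage almost as slow as vitreal elimination, peaking at 10–24 hours rather than 2.

Calculate both cases. With vitreal amount A = dose·exp(−k1·t), direct input to your intravenous model is k1·A. For transit, start an empty compartment with dB/dt = k1·A − k2·B and use k2·B as input. Try k2 at one-third, one and three times k1.

Report the more conservative, direct margin for now. Findings on transit vary between labs, and some drugs peak well inside one vitreal half-life, so test yours in the remaining session. Bleed at 0.5, 1, 2, 4, 6, 9, 12, 18, 24 and 36 hours.

Then fit k2 to those concentrations, holding the vitreal and intravenous rates fixed. Take Cmax from whichever model follows the rise, peak and tail, and multiply by the unbound fraction. Matching total AUC settles nothing, since both models predict the same value.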